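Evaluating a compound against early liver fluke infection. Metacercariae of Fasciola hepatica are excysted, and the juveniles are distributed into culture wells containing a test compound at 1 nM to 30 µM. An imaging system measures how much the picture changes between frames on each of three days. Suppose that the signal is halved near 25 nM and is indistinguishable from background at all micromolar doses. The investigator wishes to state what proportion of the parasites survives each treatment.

The signal in such an assay comes from muscular contraction. It disappears when a fluke dies, but also when a living fluke cannot contract, for example because it is short of ATP. Both animals produce the same unchanging image. Juveniles can persist in the second state for days, even at roughly a thousand times the concentration that halves movement. Counting them as dead can turn majority survival into an apparent total kill, and neither a lower IC50 nor repeated imaging removes this uncertainty.

Survival must therefore be measured independently. Fluorescein diacetate gives green fluorescence in cells with active esterases and intact membranes, while propidium iodide enters damaged cells and stains them red.

1. Set up solvent controls and a killing control, such as 40 µM triclabendazole for 72 hours on a susceptible strain.
2. Follow movement to 72 hours, always relative to solvent wells of the same age.
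3. Directly after the last recording, give the recorded parasites three washes in phosphate-buffered saline at 37°C.
4. Incubate them with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C, protected from light.
5. Image both colours, and verify green solvent controls and red killing controls.
6. Classify exclusively green individuals as viable and exclusively red ones as dead, recording the remainder as ambiguous.
7. Compute percentage viability as 100 × number viable / number examined. Tabulate counts and replicates by dose, separately from motility.

The 25 nM value is reported as motility inhibition, and "flukicidal" is reserved for confirmed death. Where only recordings exist, give the number moving, mark survival "not determined", and recommend staining.

Evidence on the size of the discrepancy is limited, so each compound needs its own measurement, and adults and other species require separate validation. A green fluke is viable at the moment of staining. Whether it can recover is tested by removing the drug and continuing culture.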